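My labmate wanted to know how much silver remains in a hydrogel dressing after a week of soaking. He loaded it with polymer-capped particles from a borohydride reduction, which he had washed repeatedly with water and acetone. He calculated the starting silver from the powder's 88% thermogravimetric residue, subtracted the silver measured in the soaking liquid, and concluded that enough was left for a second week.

The subtraction is only as good as the starting amount, and his is an upper limit. Sodium borohydride leaves sodium borate, which acetone can return to the pellet however often it is washed. That salt stays behind when the polymer burns, so he may have counted it as metal.

Subtracting magnifies the error. Suppose he believed he had loaded 10 mg and saw 7 mg released. If the real load were 8.5 mg, the reserve would be 1.5 mg, half what he thought. Those figures are only illustrative, since borate carryover is poorly documented and must be checked for each batch.

He should dissolve a weighed sample of the same powder in nitric acid and find its silver fraction by plasma emission spectroscopy. The reserve is then powder mass × measured fraction − silver released. An assay near 88% would support his original arithmetic, while a lower one should prompt tests for sodium and boron. His soaking measurements remain usable, but the claim about a second week must wait.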